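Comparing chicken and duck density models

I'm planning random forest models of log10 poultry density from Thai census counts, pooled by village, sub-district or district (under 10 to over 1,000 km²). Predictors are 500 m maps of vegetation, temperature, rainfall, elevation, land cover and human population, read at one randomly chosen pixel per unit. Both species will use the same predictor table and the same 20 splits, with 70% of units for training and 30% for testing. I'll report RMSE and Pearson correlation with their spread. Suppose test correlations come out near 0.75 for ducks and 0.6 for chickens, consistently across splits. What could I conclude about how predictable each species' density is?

A single pixel can misrepresent a large district, so some predictor noise is expected. However, climate and lowland elevation vary smoothly, and small units contain few pixels. Land cover and human population are patchier, which could penalize chickens more if they track settlements. To explain the whole gap, this noise would have to shrink the chicken correlation by an extra 20% relative to ducks. With identical pixels and several smooth predictors, some narrowing is more plausible than erasure. Rerunning with unit means would measure the effect.

Correlation also depends on how much density varies. Assuming calibrated predictions, these values imply about 56% of variance explained for ducks and 36% for chickens, leaving errors of roughly 0.66 and 0.80 standard deviations. Ducks could therefore have the larger RMSE if their log densities are over about 1.2 times as widely spread. The planned RMSE reporting covers this distinction.

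The supported conclusion is that geographic variation in log duck density is more predictable from these maps, for held-out Thai units at these scales, while chicken density is moderately predictable. A plausible explanation is that ducks follow wet, lowland rice landscapes, whereas chicken numbers depend more on commercial farm siting that the maps capture poorly.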